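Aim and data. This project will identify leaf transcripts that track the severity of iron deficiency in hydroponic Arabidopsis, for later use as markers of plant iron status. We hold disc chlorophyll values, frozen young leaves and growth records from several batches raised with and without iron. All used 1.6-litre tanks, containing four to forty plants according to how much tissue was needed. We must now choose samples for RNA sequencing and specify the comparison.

The conventional analysis would pool batches and treat greener leaves as better supplied with iron, but colour here may also reflect tank occupancy. Manganese and zinc taken up by iron-starved roots appear to promote chlorosis, and heavily stocked tanks provide less of both per plant. Our markers could end up reporting those metals or crowding.

We will first compute, for every tank and both metals, concentration times volume divided by plants. Sequencing will be restricted to starved and control tanks matched for volume per plant and renewal schedule, with undiluted manganese and zinc and adequate sulphate. Four-plant tanks are preferred because they should give the strongest symptoms. If too few qualify, we will grow more. The tank will be the replicate, and batch will enter the model.

Leaf iron, manganese and zinc will be measured alongside chlorophyll. Candidate transcripts will then be assayed in the crowded samples, and accepted as iron markers only if their relation to measured iron holds there. Because support for the density effect is limited, we will estimate its size within a new batch and apply no assumed correction.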